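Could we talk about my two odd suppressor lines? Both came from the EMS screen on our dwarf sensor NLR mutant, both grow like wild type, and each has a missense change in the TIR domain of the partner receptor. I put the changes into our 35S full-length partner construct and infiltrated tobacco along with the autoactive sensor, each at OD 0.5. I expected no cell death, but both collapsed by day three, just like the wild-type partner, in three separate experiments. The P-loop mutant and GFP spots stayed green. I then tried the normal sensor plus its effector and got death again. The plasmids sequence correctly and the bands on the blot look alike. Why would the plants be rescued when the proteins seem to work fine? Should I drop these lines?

Keep them, and test both changes in the partner's TIR domain alone. An overexpressed full-length pair can still kill despite a TIR defect, whichever trigger you use. Excess protein may compensate, or the intact complex may signal differently.

Find a wild-type fragment that kills reliably (residues 1 to 250 for RPS4). Express each mutant version without sensor or effector, beside wild type and GFP, blot before collapse and score at day three. Reduced death with normal protein means impaired TIR signaling.

If no wild-type fragment kills or the mutants still do, hold the sensor constant and titrate each full-length partner beside wild type at OD 0.5, 0.15, 0.05 and 0.015, topping up with GFP bacteria. Score from 24 hours and measure ion leakage. If the mutants don't fail first, try the native promoter.

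Alternatively, another EMS mutation causes the rescue, though two independent hits in the partner argue against that. Resequence the sensor, check cosegregation in a backcross F2, and intercross the lines now. If both are recessive, a healthy F1 supports allelism.

The fragment might flag changes the plant tolerates, so the decisive test is adding a wild-type genomic partner to each line, which should restore dwarfism.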